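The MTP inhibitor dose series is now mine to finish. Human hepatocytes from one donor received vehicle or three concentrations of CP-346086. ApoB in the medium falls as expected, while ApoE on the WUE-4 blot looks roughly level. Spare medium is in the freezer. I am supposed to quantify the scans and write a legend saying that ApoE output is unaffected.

Could level bands be hiding a rise? Blocking MTP can increase the sialylation of ApoE from primary hepatocytes, and WUE-4 responds weakly to those forms even on a denaturing blot. More protein with less signal per molecule could look like no change. Rescanning would never separate the two.

The legend must wait until I have removed the sialic acids. For vehicle and every dose, I will set up equal volumes of spare medium with and without broad-specificity neuraminidase, starting at 37°C for one hour. Then I will add loading buffer and put each pair in neighboring lanes. I want the slow species to disappear into the fast band, the signal to plateau with further digestion, and the exposure to remain linear.

Adding up all ApoE bands per lane, I will divide each digested dose by digested vehicle. That is the curve to report. I will also divide each digest by its own mock, since the bias may vary with dose. If those gains all match after complete digestion, the bias cancels and the original comparison stands.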